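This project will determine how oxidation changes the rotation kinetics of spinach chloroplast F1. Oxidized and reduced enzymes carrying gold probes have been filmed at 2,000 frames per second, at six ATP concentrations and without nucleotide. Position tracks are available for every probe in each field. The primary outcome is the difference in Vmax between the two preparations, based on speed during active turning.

Inclusion and speed will both be determined spectrally. Requiring circular tracks could exclude most rotors and depress Vmax without disturbing Km or fit quality. Angle tracking of noisy probes would miss turns.

After removing pairs and jumping tracks, we will compute forward power F and reverse power R from the two-sided spectrum of x + iy. The score, sum(F − R)/sum(F + R), will span from the lesser of 10 Hz or 5% of typical speed to 1,000 Hz. Pausing tracks will be trimmed, by robust piecewise angle fits, to their longest stretch above one-third of maximum speed.

Speed will be the center of a Gaussian fitted to F − R. Provisional acceptance minima are 0.15 for the overall score, 0.2 for the spinning score, and 80% for the Gaussian's share of the area. These will rise until almost no nucleotide-free probes qualify. Mean speeds will enter Michaelis-Menten fits.

Because evidence on selection bias is limited, we will compare both estimators on clean rings, then compare spectral speeds of rings and other rotors within each preparation.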